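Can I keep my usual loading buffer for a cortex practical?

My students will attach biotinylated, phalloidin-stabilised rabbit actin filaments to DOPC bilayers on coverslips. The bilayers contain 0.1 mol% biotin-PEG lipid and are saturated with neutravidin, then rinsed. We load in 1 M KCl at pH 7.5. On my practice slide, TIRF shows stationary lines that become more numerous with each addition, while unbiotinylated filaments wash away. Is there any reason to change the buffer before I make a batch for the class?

No, go ahead and make the batch.

Loading in 1 M KCl causes trouble when the linker is avidin. That protein is strongly positive, and its attraction for negatively charged actin helps bring filaments close enough for biotin to bind. Concentrated salt screens the attraction and can leave the membrane almost empty.

Your bilayers carry neutravidin, which has little net charge at this pH and does not depend on that attraction. It captures filaments in roughly ten minutes at either 50 mM or 1 M KCl. Your practice slide fits this picture, since stationary lines indicate attachment along the filament, and the loss of unbiotinylated actin supports attachment through biotin.

Have the students pipette with cut tips, aiming for 10–100 nM actin in the chamber to avoid tangles. They should allow ten minutes per addition and stop when the density no longer rises, usually after two to five rounds. Finish with five to ten chamber volumes of your loading buffer, and keep the unbiotinylated sample as the class control.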